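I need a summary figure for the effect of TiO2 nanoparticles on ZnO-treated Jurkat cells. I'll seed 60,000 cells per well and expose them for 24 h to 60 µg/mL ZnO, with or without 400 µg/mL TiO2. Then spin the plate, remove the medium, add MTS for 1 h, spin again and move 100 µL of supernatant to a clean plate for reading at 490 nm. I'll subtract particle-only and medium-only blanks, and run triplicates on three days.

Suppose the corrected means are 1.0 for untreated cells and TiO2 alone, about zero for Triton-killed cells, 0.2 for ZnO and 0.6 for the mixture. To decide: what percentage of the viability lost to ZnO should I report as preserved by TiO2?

I should report 50%. ZnO lowers the signal from 1.0 to 0.2, a loss of 0.8, and TiO2 preserves 0.4 of that, so (0.6 − 0.2)/(1.0 − 0.2) = 0.5.

Could leftover TiO2 scatter enough light to mimic protection? It would have to add 0.4 after two spins, transfer to a clean plate and subtraction of particle blanks. TiO2 alone, at the same dose, reads exactly like untreated cells, so there is no sign of such an offset.

The figure will show MTS viability of 20% with ZnO and 60% with the mixture, with error bars across the three days, and the caption will say that TiO2 prevented half the loss.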